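A sample that has not been stabilised goes on changing until it is measured. Blood in citrate, rotating while it awaits analysis, steadily loses single platelets into clumps. After three hours, expect a count nearly a third too low.

Thawed, unfixed brain digests itself during a warm, weeks-long stain, and so displays fewer neurons and spines than the donor had. By different routes, both delays remove the very form that was to be observed.

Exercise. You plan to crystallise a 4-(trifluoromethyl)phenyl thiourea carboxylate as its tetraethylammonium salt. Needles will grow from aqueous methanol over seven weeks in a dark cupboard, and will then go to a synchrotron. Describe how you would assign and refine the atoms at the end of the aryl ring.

Solution. Slow growth is also prolonged storage, during which products can accumulate. The dissolved salt corresponds to the waiting blood or tissue, and water could attack it. Assigning atoms from the synthesis would then overstate how much parent survives.

In a related urea salt, aryl CF₃ can become COOH over weeks in aqueous ethanol. For this thiourea that is only a suspicion, so test it before fitting disorder. Compare liquor, washed needles and original solid by high-resolution mass spectrometry, seeking a decrease of 23.998 Da. Calculate a difference map without the terminal atoms. Three peaks or a ring, with the parent mass, justify CF₃. Two peaks around a planar carbon, with the lower mass, call for two oxygens and a revised formula.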